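This method is for comparing pavement cell shape between genotypes, especially when automated analysis suggests that lobing is unchanged. In confocal images of membrane-stained Arabidopsis epidermis, the automated segmentation software PaCeQuant often reports smaller, less lobed cells than semi-manual outlining along a field diagonal does. The relationship is nonlinear, so no constant factor converts between them. In cotyledons, a mutant that is more lobed by semi-manual measurement can overlap wild type in a principal component analysis (PCA) of PaCeQuant output.

One possibility is that the software misses or splits large, highly lobed cells. Alternatively, the gap may come from the diagonal favoring large cells or from differences in outlining, and PCA alone may hide a modest shift amid cell-to-cell variation.

Before calling lobing unchanged in this tissue, measure the same images semi-manually. Draw a diagonal across each field and, blind to genotype, outline every in-focus cell that crosses or touches it. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area), then test each against wild type separately. Lower circularity and solidity generally indicate more lobing. One workable design uses 2–3 biological replicates, each with at least 60 cells from at least 7 plants per genotype.

Disagreement between the methods does not show which is more accurate. To find out, hand-outline every complete cell in a few images per genotype and match these to the automated outlines, noting which cells are missed, split or drawn differently. Run the same circularity test and PCA on both sets, using the same parameters, to separate the effect of measurement from that of analysis.

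If the automated outlines prove faulty, first try taking area, circularity and solidity from the semi-manual sample, keeping the software for lobe number and width in the cells it outlines correctly.

Automated analysis does reveal a marked loss of lobing in Arabidopsis cotyledons, even when the cells are also enlarged. With other software, stains or species, overlay the detected outlines on the raw images as a cheap precaution, and compare a few hand-outlined fields before committing to full remeasurement.

By default, use automated measurements for clear losses of lobing, and test individual parameters alongside any PCA. When a genotype looks like wild type, measure it semi-manually, and call it unchanged only if the confidence interval, with plants as replicates, excludes a meaningful difference.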